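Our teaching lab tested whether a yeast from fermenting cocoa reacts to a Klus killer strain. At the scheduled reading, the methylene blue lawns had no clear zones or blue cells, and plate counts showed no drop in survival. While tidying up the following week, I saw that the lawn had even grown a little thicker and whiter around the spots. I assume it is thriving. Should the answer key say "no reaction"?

That white band could be the reaction. Yeasts can form late, raised halos rich in elongated, living cells, which clearing, staining and colony counts all overlook.

Scrape some band and some distant lawn into separate tubes of buffered saline, then compare elongated cells per normal cell under a microscope. Next, rerun the plates for at least as long, adding the same producer cured of its toxin satellite. Starvation can also lengthen cells, so implicate the toxin only if the cured spot lacks the halo and elongation. Few pairings have been examined, so check yours before writing the key.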